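Removing an inhibitory receptor subunit from adult mouse hypothalamic neurons is supposed to reveal what those cells do when unrestrained. Within weeks, however, they can die, probably from overexcitation. The animal's later obesity may then be ascribed to overactive neurons that no longer exist.

Delivering a calcium indicator gene to cerebellar interneurons is supposed to make their normal activity visible. Those near the injection can degenerate within a week or two, for reasons unknown, so imaging must finish early. Both tools answer the intended question only while the cells withstand them.

**Worked case**

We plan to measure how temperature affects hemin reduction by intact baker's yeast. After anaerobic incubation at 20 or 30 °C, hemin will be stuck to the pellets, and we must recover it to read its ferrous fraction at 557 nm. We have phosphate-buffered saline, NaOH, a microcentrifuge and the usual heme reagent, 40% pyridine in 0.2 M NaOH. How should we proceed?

Recovery means exposing cells to another potentially destructive tool, and beyond their tolerance we would be recording its effects along with theirs. Pyridine stands where the genetic manipulations stood, with heme reduction as the function open to misjudgment. The neurons cannot tell us the direction or threshold. For yeast, 40% pyridine is known to push the ferrous signal up over time, probably by lysis, which would exaggerate activity at either temperature.

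Concentration must therefore be limited as well as time. Signals stay fairly level at 10–20%, even with NaOH. Working anaerobically, give each pellet 1–2 minutes in 600 µL of 10% pyridine in 0.2 M NaOH, then spin. With the cells removed, add 125 µL of saline and 375 µL of the usual reagent to 500 µL of supernatant, giving 20% pyridine.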